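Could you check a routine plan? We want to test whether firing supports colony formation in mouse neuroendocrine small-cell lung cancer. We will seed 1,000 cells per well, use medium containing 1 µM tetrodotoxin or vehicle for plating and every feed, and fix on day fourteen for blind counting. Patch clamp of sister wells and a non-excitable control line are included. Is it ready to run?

Whenever one endpoint stands for two weeks of biology, I ask whether recovery could have hidden or reversed the effect along the way. With these cells, a day of tetrodotoxin followed by washout yields extra colonies, probably because they adapt to silence and become hyperactive when released.

That reversal requires a period of growth after the blocker is removed. Yours is in the plating medium and every feed, so the cells are never released before fixation. Continuous exposure is the right test of a need for firing, and you should expect fewer colonies in the excitable line. Run it as written, and count on day fourteen.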